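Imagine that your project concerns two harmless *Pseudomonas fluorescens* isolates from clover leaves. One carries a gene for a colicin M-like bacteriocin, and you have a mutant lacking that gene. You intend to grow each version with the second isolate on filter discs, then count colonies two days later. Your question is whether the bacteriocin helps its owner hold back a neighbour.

Before you start, add a dry spell to that plan. With *P. syringae* DC3000 and pv. lachrymans-8, syringacin M suppresses the target after discs are dried and regrown, while undried discs show nothing. Could you just induce with mitomycin C? In that pair it raises the transcript and can still miss the competition. Whether your clover isolates behave this way is something to check.

So make both mixtures at 1:1 and grow the discs for sixteen hours. Lift half off the agar and seal them over saturated magnesium chloride for four hours at room temperature. Then give every disc a fresh plate, and count both strains at hour forty-eight.

Why dry the partners together? Drying probably frees protein from dying producers, but it might mainly concentrate the protein or weaken the target. Treating both covers each possibility.

Drying also kills, so compare target counts beside producer and mutant within each treatment, checking that those two recover equally. If moist discs show suppression, keep the simpler assay. If only dried discs do, make drying and regrowth your routine.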